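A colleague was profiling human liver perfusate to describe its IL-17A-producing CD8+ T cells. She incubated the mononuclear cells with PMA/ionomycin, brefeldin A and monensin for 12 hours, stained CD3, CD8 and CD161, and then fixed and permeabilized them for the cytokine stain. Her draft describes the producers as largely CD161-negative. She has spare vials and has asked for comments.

The CD161 antibody went onto intact cells after 12 hours of PMA/ionomycin. That treatment depletes surface CD161, apparently by internalization, so her negative population may contain many misclassified cells. She should repeat the assay using Foxp3 fixation and permeabilization buffers, block Fc receptors, and only then add clone DX12 with anti-IL-17A for 30 minutes at 4°C. DX12 still binds under these conditions. She can then recalculate the CD161+ share of producers as surface plus intracellular staining. Full recovery is not established, so she should check overall CD161+ frequency against identically processed unstimulated cells.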